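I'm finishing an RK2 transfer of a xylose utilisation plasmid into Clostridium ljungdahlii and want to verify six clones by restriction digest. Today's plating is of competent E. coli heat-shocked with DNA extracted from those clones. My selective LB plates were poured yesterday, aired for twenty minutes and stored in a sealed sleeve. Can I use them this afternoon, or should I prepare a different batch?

Use them. Moist agar is a problem during the mating, when donor and recipient must stay in contact for DNA to pass between them. Your E. coli take up extracted DNA in the tube, so these plates only have to support growth and selection.

Let the cells recover for about an hour, spread 100 µL, allow it to soak in, and incubate inverted overnight at 37 °C alongside a no-DNA control. Then miniprep a few colonies per clone and compare their digests with that of the original plasmid.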